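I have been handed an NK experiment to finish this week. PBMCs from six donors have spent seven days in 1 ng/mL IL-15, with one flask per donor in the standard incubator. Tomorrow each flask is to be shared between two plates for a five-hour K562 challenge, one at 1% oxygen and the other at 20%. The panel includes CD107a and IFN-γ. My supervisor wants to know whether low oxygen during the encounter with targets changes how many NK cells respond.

A week in low-dose IL-15 makes me stop and consider the control. When PBMCs spend that week at different oxygen levels, the normoxic NK cells divide and the hypoxic ones mostly do not. Cytokine output falls with division, which probably explains why IFN-γ can look higher in hypoxia by day 7. For that design I would want a day 3 flow harvest.

Here, though, both plates come from the same flask. Whatever dividing has happened is shared equally, and five hours is too short to create a meaningful difference in generations. I can keep tomorrow's harvest and use the ordinary paired design, with no need for an earlier time point or division tracking.

1. Tonight I will put medium at each oxygen level to equilibrate, since dissolved oxygen takes hours to adjust.
2. Tomorrow I will mix each flask well, count viable cells, and resuspend equal portions in the equilibrated media.
3. Each plate will get replicate wells with and without K562 cells, using the same target batch and effector-to-target ratio.
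4. I will add CD107a antibody at the start and secretion inhibitors after the first hour, handling the hypoxic plate inside the workstation throughout.
5. At five hours, I will stain for viability and surface markers, then fix, permeabilize, and stain for IFN-γ. Both plates get identical gates on live CD3-negative, CD56-positive cells.
6. For each marker, I will subtract the no-target percentage at the matching oxygen level and divide the 1% response by the 20% response.
7. I will plot both values for every donor and run a paired analysis, treating the six donors as the independent replicates.

Whichever way the difference goes, I can read it as an acute effect of oxygen on these IL-15-cultured cells. I will describe it in terms of degranulation and cytokine production, since those are what the panel measures.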